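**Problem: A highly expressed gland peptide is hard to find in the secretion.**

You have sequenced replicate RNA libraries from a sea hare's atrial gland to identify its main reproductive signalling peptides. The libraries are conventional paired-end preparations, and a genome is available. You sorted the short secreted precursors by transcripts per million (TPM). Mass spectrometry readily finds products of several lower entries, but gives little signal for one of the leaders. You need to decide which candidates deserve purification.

**Usual first response.** Most people repeat the extraction or load more sample. Before doing so, look at where the gene's reads lie. If they crowd into a long 3′ untranslated region (UTR) and leave the coding sequence (CDS) thinly covered, TPM overstates the RNA that encodes the peptide. Its length correction cannot undo uneven coverage.

**Remedy.** Rebuild the ranking from coding coverage. Step 2 matters most.

1. Map reads to the genome with a splice-aware aligner, and correct candidate CDS boundaries against the alignments. Small genes are often misannotated.
2. Count only from the precursor's start codon to its stop codon, since default exon counting includes UTRs. Split multimapping reads fractionally and merge indistinguishable paralogues. Avoid mapping to isolated CDSs that are close to the fragment length.
3. Calculate depth as aligned CDS bases divided by CDS length, counting mate overlaps once. Counting whole fragments would favour tiny CDSs.
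4. In each library, calculate CDS-based TPM as 1,000,000 × gene depth ÷ summed depth of all coding genes. Sort by the replicate mean.
5. Keep ordinary TPM for comparison, and divide 3′ UTR depth by CDS depth. No cutoff is established, so compare with transcripts of similar length in that library. Widespread excess suggests degraded RNA with poly(A) selection. Isolated excess suggests a gene-specific effect, misannotation or mismapping.
6. Inspect every leader and every large change in rank, confirming coverage of the mature peptide region. Where UTR reads explain a disagreement, follow the CDS ranking.

**Limits.** Do not apply this to 3′-tag libraries, which sample UTRs by design. The correction is reasoned from few examples and has not been benchmarked, so compare the new order with your spectra. If coverage is even, expect little change, and consider translation, processing, stability or peptide recovery instead.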